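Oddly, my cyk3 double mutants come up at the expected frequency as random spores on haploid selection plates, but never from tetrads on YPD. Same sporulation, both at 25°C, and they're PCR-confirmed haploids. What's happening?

My best bet is that the double mutant is lethal on YPD but viable on synthetic medium, which is what your haploid selection plates are. A permissive temperature can depend on the medium: in W303, spores lacking the cytokinesis gene HOF1 die on YPD at 25°C but mostly grow on synthetic medium. The reason is unknown, and your doubles need their own test. Recovery at the expected frequency argues against rare suppressors.

The quickest test is to streak your random-spore doubles onto YPD and synthetic complete (SC) at 25°C, alongside wild type and both singles. Also dissect about 20 tetrads onto each medium, allow seven days, and inspect any missing colonies under the microscope.

- If doubles grow only on SC in both tests, it's the medium. Use SC for dissecting, patching, crossing and growing freezer stocks, and look for chains or lysed cells on YPD.
- If established doubles grow on YPD but spores need SC, the sensitivity is limited to germination or early divisions, or your isolates have since adapted. Germinate on SC and freeze several typical colonies promptly.
- If dissection fails on both, try the exact selection recipe and gentler Zymolyase digestion. Also check that your PCR shows loss of both wild-type alleles, since a haploid disome can carry both marker and gene.

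If they remain unrecoverable, dissect a diploid carrying CYK3 on a URA3 plasmid and test for plasmid loss on 5-FOA. Remember that 5-FOA plates are synthetic, so growth there won't establish viability on YPD.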